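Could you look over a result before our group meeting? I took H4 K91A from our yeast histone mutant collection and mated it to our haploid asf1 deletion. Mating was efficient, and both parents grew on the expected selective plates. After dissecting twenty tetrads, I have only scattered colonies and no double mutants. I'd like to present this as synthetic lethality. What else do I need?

Most people would dissect more tetrads, but that only retests the same parents. Your collection strain may have become diploid while still mating normally. The cross would then be triploid, killing spores regardless of genotype.

Run that parent on a flow cytometer with haploid and diploid DNA standards. Then remake K91A by integration in a fresh haploid, alongside a matched wild type, since normal ploidy cannot exclude secondary mutations. Cross several verified isolates, tracking both H3-H4 loci. Claim synthetic lethality only if the double mutants specifically die while their siblings generally survive.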